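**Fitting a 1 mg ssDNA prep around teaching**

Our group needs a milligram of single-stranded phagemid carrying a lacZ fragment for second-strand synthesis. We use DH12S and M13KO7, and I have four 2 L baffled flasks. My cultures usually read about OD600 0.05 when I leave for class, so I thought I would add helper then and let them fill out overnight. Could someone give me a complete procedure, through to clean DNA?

Adding helper early and letting the culture catch up is common, but it assumes that daughter cells keep up production. With your strain and helper, the DNA you recover tracks the cells infected at the start. Expect several times less from OD600 0.05 than from 0.6, so infect after class. Don't seed the flasks from an infected starter either, as that can give no product at all.

1. Start 200 mL of uninfected culture per flask in 2xYT with your phagemid's antibiotic. Shake at 225 rpm and 37 °C until it reads about 0.6.
2. Work out the pfu as MOI × OD600 × 8 × 10⁸ × volume in mL. An MOI of 3–5 means roughly 3–5 × 10¹¹ pfu per flask, and going higher gains nothing.
3. Mix in the helper, stop the shaker for 30 minutes, and then run it for 90.
4. Bring kanamycin to 75 µg/mL and shake until morning, adding no fresh medium.
5. Collect particles from a 1 mL sample. Give them an hour at 42 °C with 100 µg of proteinase K in 50 µL of TE plus 0.1% SDS. Continue if a 0.7% gel shows a bright phagemid band.
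6. Spin out the cells, filter the supernatant, and add 0.2 volumes of 30% PEG-8000 in 3 M NaCl. Chill at 4 °C for an hour or longer, then spin again.
7. Heat the pellet in 2% SDS for 20 minutes at 70 °C, add plasmid-kit neutralization buffer, and remove the precipitate.
8. Use one high-capacity anion-exchange midi column per flask, checking its rating. Silica or phenol-chloroform alone can leave template that performs poorly in second-strand synthesis.

Four good flasks should cover your milligram, with A260/A280 around 1.8. Other people's experience is mixed, though, so first try both densities in tubes at equal MOI and compare them using step 5.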